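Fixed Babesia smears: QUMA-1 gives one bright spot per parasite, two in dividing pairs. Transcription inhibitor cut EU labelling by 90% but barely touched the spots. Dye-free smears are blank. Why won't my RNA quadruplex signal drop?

Your spots are most likely nuclear DNA. One per parasite and two in dividing pairs is how nuclei behave. QUMA-1 prefers RNA in human cells, but in fixed Plasmodium much of its signal appears to come from DNA, possibly because telomeric quadruplexes outshine sparse RNA ones. Its relative Babesia may behave similarly, but check. Blank dye-free smears only exclude autofluorescence.

Counterstain with Hoechst and compare RNases A (100 µg/mL) plus T1, RNase-free DNase I (about 100 U/mL) and matching buffer controls on permeabilised smears, for an hour at 37°C before staining. Compare matched stages, since DNA content rises before division.

- If the spot fills the nucleus and disappears with DNase, it's DNA. Titrating QUMA-1 down to about 0.1 to 0.5 µM may help, but count only DNase-resistant, RNase-sensitive signal as candidate RNA quadruplexes.
- If RNase removes it, suspect stable RNA, such as ribosomal RNA in or around the nucleolus. EU reports only new synthesis, so existing RNA can outlast a 90% block. Try a longer time course while checking viability.
- If it's DNase-sensitive but beside the nucleus, consider apicoplast or mitochondrial DNA.

If neither enzyme works, check that DNase removed the Hoechst signal and RNase removed the EU signal, then try both together. A spot surviving verified digestion is probably nonspecific binding. BG4 is unlikely to help, as it also binds DNA quadruplexes. I'd switch to rG4-seq on DNase-treated RNA, though that shows only what can fold.

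Even RNase sensitivity doesn't prove a quadruplex, so check whether excess pyridostatin competes the signal away. Include a Hoechst-free smear too, in case the counterstain displaces the probe.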